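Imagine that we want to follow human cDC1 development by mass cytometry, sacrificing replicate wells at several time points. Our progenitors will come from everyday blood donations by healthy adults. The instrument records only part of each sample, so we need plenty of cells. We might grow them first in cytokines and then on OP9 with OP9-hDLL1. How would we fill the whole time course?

Whatever instrument you use, non-mobilized progenitors won't multiply in that feeder-free step. Start them on feeders, with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF in serum-containing medium. Now, here is the big effect. Use three parts human marrow mesenchymal stromal cells to one part OP9-hDLL1, both irradiated, leaving out parental OP9. You get about tenfold more live cells, with a richer cDC1-like fraction.

Labs don't all agree on this, so first grow the same donors' cells on both feeder mixtures and count XCR1+CLEC9A+ cells per progenitor at two weeks. Build your time course on the marrow cells if they win decisively.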